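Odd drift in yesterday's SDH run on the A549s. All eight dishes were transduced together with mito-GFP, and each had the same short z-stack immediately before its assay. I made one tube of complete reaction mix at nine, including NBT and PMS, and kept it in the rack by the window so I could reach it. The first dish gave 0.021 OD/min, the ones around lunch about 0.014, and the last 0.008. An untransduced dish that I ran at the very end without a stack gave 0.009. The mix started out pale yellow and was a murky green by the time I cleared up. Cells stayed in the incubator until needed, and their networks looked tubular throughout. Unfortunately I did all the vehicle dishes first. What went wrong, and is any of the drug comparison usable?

Your reaction mix almost certainly degraded in the daylight. PMS is very light sensitive, and turning from yellow to green is characteristic of its breakdown. With less PMS carrying electrons from SDH to NBT, each successive dish read lower. The untransduced, unscanned dish was just as low as the last experimental one, which argues against GFP or the z-stack causing the drift.

The drug comparison isn't usable as a result, because treatment is confounded with the age of the mix, and a drift of about 60% could create or hide a substantial effect. I wouldn't correct it with a fitted decay curve, since your only late reference is one dish that was handled differently. If that dish was drug free, its 0.009 against 0.008 hints at no large effect, but exhausted reagent may have limited both. The z-stacks were taken before the mix went on, so the morphology data are still usable, with the run order noted.

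Next time, prepare the buffer, succinate and NBT ahead and wrap the tube in foil. Make a separate concentrated PMS stock in water that morning and keep it dark on ice. Bring one dish's aliquot to assay temperature, then add PMS to your usual concentration immediately before use, away from the window. You could also switch to 1-methoxy-PMS, which is far more stable in light and better suited to long sessions, although you would need to recheck linearity and establish a new baseline.

Run vehicle and drug dishes in adjacent pairs, randomising the order within each pair, and add a vehicle dish at the start and end. Those two should agree within your normal dish variation, roughly 10 to 15%. Include a no-succinate or malonate blank for background reduction.

To confirm the cause before committing more treated cells, leave half a batch by the window and half in foil for a few hours, then compare both with fresh mix on spare dishes. Discard any mix that has started to turn green.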